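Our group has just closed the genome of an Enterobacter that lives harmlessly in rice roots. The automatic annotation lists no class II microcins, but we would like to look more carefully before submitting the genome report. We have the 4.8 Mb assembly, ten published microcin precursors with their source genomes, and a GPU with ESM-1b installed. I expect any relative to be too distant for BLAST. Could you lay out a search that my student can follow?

The choice that matters most is how you measure closeness. Use Manhattan distance on unscaled embeddings. Cosine, the usual pick, can let unrelated ORFs crowd out a real microcin for all your queries once a full genome is searched. The loss of vector length is a possible, unconfirmed reason.

Have your student begin by translating all six frames and keeping ORFs of 30–150 residues, whether annotated or not. Run these and the ten complete precursors through ESM-1b, then average each sequence's residue vectors. Disable any normalization.

Next, score every query q against every ORF x with d = Σ|qᵢ − xᵢ| and put the lowest scores first. Euclidean distance, √Σ(qᵢ − xᵢ)², behaves much the same, but on unit vectors it simply gives the cosine order.

Before reading the rice isolate's results, run the same code on the source genomes. Each known microcin should appear in the top five when the others are used as queries. Keep the whole background, because a few hundred ORFs can make a bad metric look good. This advice rests on little evidence and has had uneven success elsewhere, so let the control decide. Accept standardization or a different metric only if it performs at least equally well.

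Then graph the 50 nearest distances for each query. The best prospects rank in the top two repeatedly and stand apart from the remainder.

Examine those for a double-glycine-type leader of 15–18 residues, hydrophobic residues at −4, −7 and −12 from the cleavage site, and about 12–26% glycine. Look nearby for a peptidase-containing ABC exporter and a membrane fusion protein. Many hits may fail inspection, and the survivors still need experimental confirmation.

If none survives, search for the exporter on its own, as it may point to a missed gene. Your report can say "not detected" only if the control passed.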